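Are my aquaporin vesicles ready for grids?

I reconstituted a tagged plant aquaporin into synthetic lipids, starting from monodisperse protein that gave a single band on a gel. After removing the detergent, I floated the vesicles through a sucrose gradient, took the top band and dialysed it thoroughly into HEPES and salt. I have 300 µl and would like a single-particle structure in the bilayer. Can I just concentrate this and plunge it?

Yes, go ahead. The preparation that calls for an extra step is one in which vesicles are broken directly out of cells, caught on affinity resin and cut free with protease. Even well-washed material of that kind can give weak contrast, probably because stray proteins and small debris accompany it. The remedy there is to pass the eluate over a sizing column and keep the void, where the vesicles emerge ahead of the smaller material.

Your membranes were assembled from clean lipid and protein that was already pure, so they never carried that cellular load. Flotation then left unincorporated protein lower in the tube, and dialysis dealt with the sucrose, which would otherwise reduce contrast. Another separation would use up sample with little to gain.

Concentrate gently, spin briefly to remove clumps, and freeze the same day on glow-discharged grids. Screen holey carbon with and without a thin continuous film, and vary the blot time. Then collect a small dataset from the best grid and look for aquaporin density in the class averages.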